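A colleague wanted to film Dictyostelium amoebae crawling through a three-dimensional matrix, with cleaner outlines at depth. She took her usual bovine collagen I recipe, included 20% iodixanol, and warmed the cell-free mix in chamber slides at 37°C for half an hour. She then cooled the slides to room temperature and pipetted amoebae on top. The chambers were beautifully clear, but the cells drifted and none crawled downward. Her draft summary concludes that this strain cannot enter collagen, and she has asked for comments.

The conclusion is premature, because there was probably no matrix to enter. Native collagen solidifies by forming fibrils, a process that iodixanol can shut down at just 3%. Drifting cells point to a liquid. Clarity offers no reassurance, since unassembled collagen is also transparent. Tipping a slide should settle the question.

The effect reverses when iodixanol is taken away, so her stock is probably sound. For the repeat, she should omit it from the casting mix and incubate at 37°C for 30–60 minutes, until the layer is turbid and stays put. She can then cool it and introduce iodixanol from above, in a buffer osmotically suited to the amoebae. A 1 mm layer needs an estimated hour to equilibrate, and the liquid should be refreshed two or three times to offset dilution. The same solution should remain during filming.

This order is inferred from the inhibition, and its safety for preformed fibrils is unproven. Before interpreting migration, she should tilt plain, soaked and premixed blanks after a movie's duration, and confirm that the amoebae remain healthy in the soak.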